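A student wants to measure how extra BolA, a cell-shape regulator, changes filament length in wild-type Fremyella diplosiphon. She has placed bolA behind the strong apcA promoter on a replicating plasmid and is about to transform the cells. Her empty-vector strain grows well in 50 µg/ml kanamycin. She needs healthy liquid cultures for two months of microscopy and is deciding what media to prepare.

**Question 1. How much kanamycin should the BolA strain receive?**

She should start near one fifteenth of the empty-vector dose. For this construct and host, that means 3.5 µg/ml, treated as the probable ceiling, with a backup near 2 µg/ml. Even a cautious-looking 10 µg/ml could cost her every culture. Stronger selection probably favors cells with more plasmid copies, which pushes BolA to lethal levels, although this explanation has not been confirmed by measuring copy number. Plate doses are not established, so she should include low-dose plates when selecting transformants.

**Question 2. How can she tell whether a dose will last for two months?**

She must carry it through several subcultures, because initial growth can overstate the sustainable dose about fourfold. At every transfer, she should pellet a sample and inspect the supernatant. Blue or pink color means that lysed cells have released phycobiliproteins.

If she changes the construct or host, she should apply the same test to twofold dilutions from 50 down to about 1.6 µg/ml. A host with less BolA of its own may tolerate more. The dose to keep is one that gives repeated growth without lysis and retains the plasmid.

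**Question 3. How can she be sure that so little antibiotic does its job?**

She should grow plasmid-free cells at the same doses. If they survive at her chosen dose, she should use early passages and verify the plasmid frequently, without raising kanamycin into the lytic range. She should also confirm elevated BolA by immunoblot against the empty-vector strain at the final dose, since carrying the plasmid does not prove overexpression. Finally, her microscopy control should grow at that same low dose, so that antibiotic exposure cannot explain a difference in filament length.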